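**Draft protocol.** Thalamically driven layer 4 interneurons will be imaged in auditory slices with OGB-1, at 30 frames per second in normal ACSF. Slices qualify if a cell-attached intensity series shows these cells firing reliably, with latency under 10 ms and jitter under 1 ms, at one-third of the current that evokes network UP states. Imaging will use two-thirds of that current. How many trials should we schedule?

**Comments.** Repetition helps only if the stimulus is adequate, and a capped stimulus can leave capable cells silent. In auditory slices, that happens when UP states start before direct spiking does, so that avoiding bursts also removes the wanted responses.

Your entry criterion establishes the opposite order in every slice used. You will be stimulating at twice a current that already gives reliable, pulse-locked spikes. Normal ACSF is appropriate, and the usual schedule will do.

1. Set the current for each qualifying slice as drafted.
2. Collect and average at least nine burst-free trials per field, which should reveal most cells that fire once per trial.
3. Count cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms.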